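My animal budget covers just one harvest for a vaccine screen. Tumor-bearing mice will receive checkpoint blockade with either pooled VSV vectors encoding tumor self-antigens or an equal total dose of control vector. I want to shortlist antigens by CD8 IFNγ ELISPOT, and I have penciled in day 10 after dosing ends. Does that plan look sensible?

Spend your one harvest at about day 30 after dosing ends. Day 10 catches the reaction to the virus, whereas a self-antigen response may need weeks longer to emerge, especially when its vector is only a fraction of the dose. You could therefore throw away your best antigen. Start treatment early enough for controls to survive, shortlist whatever exceeds them at that harvest, and regard negatives as unresolved until tested individually at full dose. Support for this exact day is limited, so check other time points when funds allow.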